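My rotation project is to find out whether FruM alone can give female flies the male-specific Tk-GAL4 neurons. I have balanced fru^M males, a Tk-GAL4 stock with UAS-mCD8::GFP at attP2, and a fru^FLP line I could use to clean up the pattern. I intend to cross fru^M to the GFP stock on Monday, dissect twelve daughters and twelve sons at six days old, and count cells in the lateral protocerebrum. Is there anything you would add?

The most important addition is the fru^4-40 deficiency. Monday's cross gives fru^M/+ daughters, which develop an incomplete set of these neurons, so you could wrongly conclude that FruM is only partly sufficient. Females that are fru^M/fru^4-40 reach the male number of roughly five or six per hemibrain. Each has a single FruM-producing copy, and the reason they differ is not understood.

1. Rebuild the reporter stock. Both attP2 and fru are on the third chromosome, so recombine your GFP insertion with fru^4-40, or switch to a reporter on the second. Cross females from the finished stock to your fru^M males.

2. Collect fru^M/fru^4-40 daughters as the test group. Also raise females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40, so that you can see whether the alleles themselves alter the cells. Add fru^F/fru^4-40 males to ask whether FruM is necessary.

3. Run Monday's cross as a pilot to learn how far the heterozygotes fall short with your reporter. Keep their data separate.

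4. Leave fru^FLP out. It is a hypomorphic fru allele, so fru^M/fru^FLP would be yet another genotype. For a cleaner pattern, use Otd-nls:FLPo and a FLP-dependent reporter.

5. Identify the cells by their projections and anti-FruM staining. Note the faint ones too, as weak GFP can make a neuron seem absent.

6. Compare counts per hemibrain among the full genotypes using ANOVA and Tukey's test. Back this up by tracing the neurons, registering them to a standard brain and comparing the volumes of the main projections.

7. Consider doublesex only if the females still fall short over the deficiency. If they recover, the allele pairing accounts for the heterozygotes.

Keep your claim to these neurons and their anatomy. P1 cells need dsx and will not be masculinized, and females with every Tk-GAL4 cell still lunge much less than males on activation.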